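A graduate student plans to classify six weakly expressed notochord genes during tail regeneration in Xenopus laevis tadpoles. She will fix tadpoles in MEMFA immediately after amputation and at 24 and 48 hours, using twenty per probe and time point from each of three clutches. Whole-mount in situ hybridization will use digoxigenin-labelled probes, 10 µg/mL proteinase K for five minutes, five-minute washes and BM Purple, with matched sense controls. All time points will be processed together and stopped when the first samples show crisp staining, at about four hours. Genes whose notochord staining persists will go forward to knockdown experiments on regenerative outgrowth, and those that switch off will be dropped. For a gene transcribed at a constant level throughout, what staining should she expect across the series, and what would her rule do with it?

A transcript produces colour only if the probe and antibody can reach it. The tadpole notochord is wrapped in a dense collagenous sheath, and five minutes of proteinase K is unlikely to open that sheath much. Amputation, however, cuts straight through it. A tadpole fixed immediately therefore offers the reagents an open end, whereas by 24 and 48 hours wound epidermis and accumulating cells have covered that entrance.

Now imagine a gene whose transcript level never changes. At time zero, we expect staining that is strongest near the cut and fades further in. Those accessible samples will probably become crisp first, so they determine when every reaction stops. Four hours is short for a weak transcript, and the healed samples may still be faint or blank. The young regenerating tip could stain at 48 hours because its sheath is immature, but she cannot rely on that. The likely series is positive, then weak or negative, and her rule would drop the gene as having switched off.

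Would anything in the design expose the mistake? Processing everything together removes differences between runs, but equal treatment does not give equal access. Twenty tadpoles from each of three clutches make chance an unlikely explanation, yet all of them heal, so the artefact would repeat convincingly. Short washes might leave reagents trapped in the notochord and create false persistence, but the sense controls should reveal that. They cannot reveal failed penetration, because a blank sense sample looks the same whether or not the probe got in. Longer development might recover some signal, although it would leave the unequal access in place.

We can be fairly confident about the direction of this bias, though less sure whether it would weaken the signal or erase it. Since dropped genes get no second look, it matters enough to change the method. She should hybridize longitudinal sections, which expose the notochord equally at every time point, and include a notochord transcript known to persist at similarly low abundance. A candidate should be called off only when it disappears while that control remains clearly visible.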